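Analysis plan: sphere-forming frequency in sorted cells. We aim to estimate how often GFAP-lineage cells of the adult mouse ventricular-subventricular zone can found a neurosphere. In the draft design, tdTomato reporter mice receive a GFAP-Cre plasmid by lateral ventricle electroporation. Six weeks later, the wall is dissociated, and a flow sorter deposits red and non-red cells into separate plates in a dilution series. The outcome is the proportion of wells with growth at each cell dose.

The labeling route will be amended before sorting begins. Electroporation from the adult ventricle mainly marks ependymal-layer cells and essentially misses sphere founders, even under a GFAP promoter. A sorter cannot enrich for founders that were never marked, so the draft would yield a frequency near zero and wrongly assign it to the whole GFAP lineage.

The primary estimate will come from tamoxifen-treated GFAP-CreERT2 reporter mice. Its denominator will include deeper astrocytes, which also recombine.

Because the evidence on electroporation is limited, we will pilot about three mice per route and verify plasmid delivery in sections from parallel animals.

A well will count as positive only if it contains a sphere that exceeds a preset diameter and regrows after passage. Clusters of five to ten cells will be listed separately, since electroporated cells form these transiently. Frequency will then be fitted from the proportion of negative wells at each dose.

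If electroporation gives spheres only in the non-red fraction, we will drop that route without sorting additional animals.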